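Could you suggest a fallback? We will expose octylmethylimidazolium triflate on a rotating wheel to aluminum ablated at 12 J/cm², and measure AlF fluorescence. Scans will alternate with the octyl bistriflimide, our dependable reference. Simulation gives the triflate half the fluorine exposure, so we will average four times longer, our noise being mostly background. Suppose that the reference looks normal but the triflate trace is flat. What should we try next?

Most people would suspect that the probe had drifted off the AlF line, but normal reference scans in between would exclude that.

I would question the forecast, which converts structure into response at a rate learned from a different substance. Such conversions carry hidden properties of the original, making the newcomer seem more like it than it is. Soil ecologists meet this when a moisture percentage that suits earthworms in artificial soil leaves natural soil too dry, because finer pores hold the water more tightly.

Your forecast assumes that exposed fluorine is as productive in triflate as in bistriflimide. It isn't, and you could wrongly decide that triflate makes no AlF. Expect about 0.10 of the reference, a fifth of your estimate. That figure comes from measurement, and its cause is unsettled, though competing reactions or secondary AlF loss probably dominate. No small universal correction helps, since tetrafluoroborate departs from its prediction in the opposite direction.

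Rebuild the run around the measured response for this anion. Raise the 532 nm fluence to about 42 J/cm² for both liquids, and keep alternating. With background noise, averaging scales as the inverse square of the signal ratio, so matching the reference's precision takes about 100 times its duration. If the yield still falls well below a tenth, repeat with independently sourced triflate verified by proton and fluorine NMR.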